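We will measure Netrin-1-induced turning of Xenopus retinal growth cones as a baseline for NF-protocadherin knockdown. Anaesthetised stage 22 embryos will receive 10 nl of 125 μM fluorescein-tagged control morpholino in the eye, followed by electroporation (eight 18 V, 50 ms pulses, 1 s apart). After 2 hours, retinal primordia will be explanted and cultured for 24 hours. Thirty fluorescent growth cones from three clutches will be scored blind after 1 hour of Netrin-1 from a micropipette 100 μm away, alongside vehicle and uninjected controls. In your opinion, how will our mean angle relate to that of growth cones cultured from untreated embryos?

Your growth cones differ from untreated ones in having experienced anaesthesia, injection, electrical pulses and a tagged morpholino. The pulses deserve the most thought, because membrane potential and calcium entry help determine the direction of turning, and the uninjected comparison would not cancel such an effect. However, pores reseal within seconds to minutes, and ion gradients in surviving cells recover soon afterwards. Your assay comes about 26 hours later. At stage 22, retinal ganglion cells have not yet extended axons, so the growth cones you score did not exist during electroporation. Changing their turning would require a lasting change in the parent cells, and badly injured cells are more likely to die or fail to extend an axon. The anaesthetic will likewise have washed out long before.

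Choosing fluorescent growth cones also selects cells that took up morpholino, whereas the untreated sample is unselected. That would matter if uptake favoured cells with a different Netrin-1 response, but these are young retinal ganglion cells of similar age, and a control morpholino has no intended target. With only brief illumination to identify them, the fluorescein should have little effect either.

Culture conditions have much more influence, since laminin-rich substrates and increasing neuronal age can shift Netrin-1 attraction towards repulsion. These effects should be shared between your groups, provided the substrate, stage and time in culture match.

I expect your mean angle to be essentially the same as that of growth cones from untreated embryos, in both direction and size. Under conditions that support attraction, that means roughly 10–20° towards the pipette, with vehicle near zero. A difference of a few degrees would be within the scatter for thirty growth cones, and this is a suitable baseline for the knockdown.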